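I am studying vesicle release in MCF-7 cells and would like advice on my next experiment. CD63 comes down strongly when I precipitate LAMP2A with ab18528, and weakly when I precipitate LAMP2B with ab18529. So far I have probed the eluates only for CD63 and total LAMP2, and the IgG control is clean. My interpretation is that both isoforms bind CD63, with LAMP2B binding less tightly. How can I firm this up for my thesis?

A strong band and a weak band can arise from just one interaction. LAMP2A associates with CD63, and ab18529 can precipitate considerable LAMP2A, so both lanes could be reporting the same complex. Neither IgG nor total LAMP2 staining would expose this.

Begin by probing both eluates with each isoform antibody. The cross-reaction has only been described qualitatively in one human line, so you need to see how your lot behaves.

If LAMP2A turns up in the ab18529 lane, divide the CD63 signal by the LAMP2A signal for each pulldown, using unsaturated bands on the same blots. Similar ratios suggest that LAMP2A accounts for the CD63. This is only a hint, because tail antibodies can displace partners.

The deciding experiment is to repeat the ab18529 pulldown in cells that lack only LAMP2A, made by targeting exon 9A. Verify that their lysate still contains LAMP2B and CD63. If the weak band goes, it depended on LAMP2A. If it stays, and is lost in a LAMP2B knockout, your thesis can name CD63 as a LAMP2B partner.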